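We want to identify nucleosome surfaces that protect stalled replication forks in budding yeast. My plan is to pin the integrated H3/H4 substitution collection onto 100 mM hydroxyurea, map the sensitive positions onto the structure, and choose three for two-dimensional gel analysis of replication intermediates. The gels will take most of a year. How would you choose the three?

Choose after rebuilding your leading hits. Strong hydroxyurea sensitivity persists for several library alleles on plasmids in a different host, but in one case or more it disappears. Which strain gives the right answer is unknown, so neither a library hit nor a failed plasmid retest settles a residue's role.

Integrate each candidate into a confirmed haploid as its only H3-H4 source, alongside an identically built wild type. Test several independent, sequenced clones on hydroxyurea, then test spores from a backcross. Give the gel time to three alleles whose sensitivity stays with the mutation.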